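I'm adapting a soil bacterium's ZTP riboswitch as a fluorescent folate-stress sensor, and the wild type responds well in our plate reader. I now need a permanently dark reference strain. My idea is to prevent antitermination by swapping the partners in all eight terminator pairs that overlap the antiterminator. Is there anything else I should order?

Order an aptamer-free copy of every candidate and the wild type, removing the antiterminator's upstream strand too. These reveal whether each terminator still works. Swapping even four pairs beside the loop can leave your reference glowing, although complementarity, GC content, and the U-tract survive. Build candidates in one-pair increments from either end of the overlap, as two separate series. Choose the least altered one that stays dark with and without stress and whose aptamer-free copy matches the wild-type copy. Two swaps might suffice, but evidence is limited, so trust those controls.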